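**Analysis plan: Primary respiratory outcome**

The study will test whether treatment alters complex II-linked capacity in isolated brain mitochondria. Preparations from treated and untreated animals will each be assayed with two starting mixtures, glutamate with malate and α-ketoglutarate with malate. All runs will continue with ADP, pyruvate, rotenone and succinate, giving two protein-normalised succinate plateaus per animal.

Only plateaus from runs started with 10 mM glutamate and 2 mM malate will enter the primary comparison. Despite rotenone, α-ketoglutarate can suppress succinate respiration and obscure a treatment effect, probably because it favours inhibitory oxaloacetate, which glutamate consumes. We will therefore neither pool the backgrounds nor convert between them with a fixed factor.

Because supporting evidence is sparse, we will estimate suppression per animal as 1 − (α-ketoglutarate-run plateau / glutamate-run plateau) and test whether the treatment effect depends on background. Agreement between groups in α-ketoglutarate runs alone will not establish similar capacity.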